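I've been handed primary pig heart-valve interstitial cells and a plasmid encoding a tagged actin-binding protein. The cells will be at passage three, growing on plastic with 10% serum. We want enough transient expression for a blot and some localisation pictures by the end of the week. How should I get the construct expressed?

Any method I pick will load the cells with something foreign shortly before I assess them. Cells adjust to such handling, and the adjustment is easily taken for baseline behaviour. Even moving astrocytes into plain saline can inflate their calcium responses, probably because serum lipoproteins vanish.

Here the cells may recognise incoming DNA and suppress it, leaving me to label them untransfectable. That probably happens in primary endothelial cells, where blocking TBK1/IKKε with 5 µM MRT67307 gives four to five times the expression. For pig valve cells it is only a suspicion.

I'll pilot lipofection in complete medium, at 2.5 and 5 µg DNA per million cells, with inhibitor ranging from none to 5 µM. I'll add it just before the complexes and restore it after a rinse at four hours. It must stay until about 24 hours, followed by a day without it. If it helps, the 48-hour blot should show more protein while the cells remain healthy.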